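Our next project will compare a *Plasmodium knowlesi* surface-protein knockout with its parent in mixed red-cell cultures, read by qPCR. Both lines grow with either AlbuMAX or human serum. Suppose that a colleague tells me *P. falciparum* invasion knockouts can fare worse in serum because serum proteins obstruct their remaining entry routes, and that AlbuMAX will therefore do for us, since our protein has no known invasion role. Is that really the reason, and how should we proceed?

That explanation is only a possibility. In *P. falciparum*, changing the supplement can take a knockout from barely losing in AlbuMAX to nearly halving against wild type every cycle in serum, but the mechanism is unknown. Your protein's presumed function therefore gives you no grounds for skipping serum. Treat the effect in that species as a reason to look in yours.

Prepare your usual base medium in two versions, containing 0.5% AlbuMAX II or 10% human serum. Passage each line alone in each version, then set up simultaneous 1:1 competitions in duplicate, without changing lots or red-cell source. Measure the knockout's share, p, at the outset and at least every second cycle for five to eight cycles. Estimate the cost as minus the slope of ln[p/(1−p)] against cycles, using your line's own cycle length, which is shorter than 48 hours.

If the estimates agree closely and precisely, carry on in AlbuMAX and state which media you tested. If they diverge, keep both arms and verify the gap with a different serum lot and a complemented or independently made knockout.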